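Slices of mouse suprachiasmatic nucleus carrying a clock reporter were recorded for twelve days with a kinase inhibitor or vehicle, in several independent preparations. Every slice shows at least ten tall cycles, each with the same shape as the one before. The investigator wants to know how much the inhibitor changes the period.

A landmark's mean spacing over N cycles equals the true period plus (last displacement − first displacement)/(N − 1). With a few shallow cycles that change shape, that extra term can differ enough among peaks, troughs and crossings to reverse a treatment effect.

Here the shape repeats, making the numerator nearly zero, and the denominator is at least nine. One estimator therefore suffices. Detrend, fit A·exp(−kt)·cos(2πt/τ + φ) to each slice, and compare the period τ between groups as usual, accounting for preparation. Report the difference with its confidence interval.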